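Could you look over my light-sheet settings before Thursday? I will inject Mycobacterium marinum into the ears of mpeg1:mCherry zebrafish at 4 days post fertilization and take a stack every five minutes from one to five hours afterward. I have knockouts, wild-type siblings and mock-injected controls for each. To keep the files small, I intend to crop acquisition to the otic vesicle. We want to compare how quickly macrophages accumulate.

Cropping to the vesicle is the usual choice, but at four days it loses responding macrophages, which enter less readily and cluster nearby.

Widen the field and deepen the stacks. In a wild-type pilot, find the distance from the wall where infected and mock cell densities converge, then lock that as the thickness of an outer shell. For every frame, log cavity and shell counts, sum them, and subtract the matching mock mean. Support for this is qualitative, so check that the shell captures the gathering cells. If you must crop tightly, inject at three days.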